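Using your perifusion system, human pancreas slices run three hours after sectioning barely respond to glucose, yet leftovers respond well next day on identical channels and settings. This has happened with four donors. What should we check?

The slices most likely need longer to recover from cutting, which temporarily blunts the glucose response. Four donors responding the next day on identical channels makes a hardware fault unlikely. I'd rest them for about 24 hours in the conditions that already work for your leftovers. Keep them well oxygenated, for example on a gas-permeable base, since submerged slices can become hypoxic overnight. Then check these in order:

1. Look at the raw baseline. High, falling insulin suggests leakage from injured tissue is masking the response. Even after the rest, preincubate for 60 to 90 minutes at about 3 mM glucose, then perifuse for 90 more before collecting. Washing alone is unlikely to rescue fresh slices.
2. Compare holding conditions. If fresh slices wait in cool buffer while leftovers get warm medium, temperature or nutrients could contribute.
3. Check protease protection. Freshly cut acinar tissue releases enzymes that can harm islets and degrade insulin. Include soybean trypsin inhibitor at 0.1 mg/mL during rest and perifusion, and chill the fractions. Poor recovery of insulin spiked into fresh effluent would point here.

The best interval isn't settled, so with the next donor, allocate adjacent slices to your usual three-hour rest, three hours in medium, or 24 hours in the same medium and incubator. Assigning them beforehand also rules out leftovers simply being better slices. Stimulate with 16.7 mM glucose and finish with 30 mM KCl. A KCl response without a glucose response suggests metabolism has yet to recover, while failure of both suggests broader injury or insulin degradation.

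If the 24-hour rest works best, as I'd expect, make it your standard and keep that interval consistent across donors. Don't use your three-hour runs as donor baselines, since they would understate function and flatter later time points.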